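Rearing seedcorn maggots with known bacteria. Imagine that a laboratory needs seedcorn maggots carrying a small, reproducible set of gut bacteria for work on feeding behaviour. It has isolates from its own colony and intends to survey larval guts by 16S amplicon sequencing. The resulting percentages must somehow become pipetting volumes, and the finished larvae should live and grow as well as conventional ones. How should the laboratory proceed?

A recipe copied hastily from an RNA profile, and approved because the eggs hatch, could leave the larvae worse off than having no bacteria. This happens in a close relative, the onion maggot. There, roughly RNA-based proportions allow normal hatching but reduce survival by about three quarters, while the same strains in roughly DNA-based proportions support normal survival. Avoiding the signal from dead cells, which is the attraction of RNA, does not guarantee a good recipe.

DNA is therefore the starting point, although its advantage is established only in onion maggots. Results also differ between laboratories. Depending on the community, RNA can enlarge the leading taxon, favour another, or reveal more rare taxa. The seedcorn maggot needs its own comparison.

Collect a few pools of guts and obtain both nucleic acids from each, with a single lysis method. After sequencing, equalize read depth and examine the dominant and scarce members. Convert each profile into a recipe with the following relation.

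Volume of an isolate = batch volume × its reads ÷ reads of all chosen isolates.

Where the recipes agree, only the DNA version need be made. Where they disagree, make both.

The relation assumes equally dense suspensions. Culture each isolate separately and adjust all of them to one density, guided by plate counts of the substrate on which conventional larvae feed. Combine the calculated volumes and apply an identical total dose to each batch of sterilized eggs.

The decisive step is to rear these animals beside two controls. Larvae with their natural community show what survival and weight ought to be. Germ-free larvae distinguish two kinds of failure, because a mixture that simply lacks a benefit should not push survival below theirs, whereas a harmful one can.

Retain the recipe whose larvae match natural survival and weight, and use it for the feeding work. If none qualifies, change the proportions or the isolates and rear another set.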